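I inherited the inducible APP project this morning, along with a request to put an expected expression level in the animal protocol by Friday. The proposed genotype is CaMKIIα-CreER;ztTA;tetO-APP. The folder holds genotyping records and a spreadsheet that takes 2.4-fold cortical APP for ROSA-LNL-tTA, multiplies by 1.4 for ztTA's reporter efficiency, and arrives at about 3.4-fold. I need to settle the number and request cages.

That multiplication assumes ztTA works in this cross, which is exactly what I cannot assume. The stop cassette has to come out, tTA has to accumulate, and the responder has to fire. With neuronal CreER and tetO-APP, ztTA can produce nothing detectable, CAG notwithstanding. I will enter about 1-fold, meaning endogenous APP alone, and propose ROSA-LNL-tTA, where two- to threefold is reasonable.

I should request only pilot cages. I need about four mice apiece for nontransgenic, responder-only, converter-plus-responder, untreated triple and treated triple groups, with the triples heterozygous. Once I know they tolerate tamoxifen, I will dose at eight weeks and harvest two weeks later.

My first blot will use 6E10 and a positive lysate to ask whether human APP is there at all. Then I will use Y188, dividing APP/GAPDH by the nontransgenic average. The untreated triples will show any leak.

I should not call ztTA universally broken, since the evidence is slim and the cause unknown. If ours is silent, I can check excision and tTA RNA while the replacement breeds.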